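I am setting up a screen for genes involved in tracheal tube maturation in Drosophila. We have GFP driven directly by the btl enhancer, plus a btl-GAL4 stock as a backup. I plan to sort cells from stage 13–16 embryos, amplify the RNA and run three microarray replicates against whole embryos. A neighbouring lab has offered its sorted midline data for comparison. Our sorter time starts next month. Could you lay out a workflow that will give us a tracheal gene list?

Change the label before committing to arrays. A direct btl reporter marks amnioserosa, lateral ectoderm and endoderm as well as trachea and midline. Your eye passes over those cells, but the sorter collects them. Expect a mixture with trachealess enriched only about twofold, which your neighbours' midline data cannot make tracheal.

1. Choose another enhancer, or require two labels that coincide only in trachea. Validate either as below. Whether btl-GAL4 sorts more cleanly is unestablished, so treat it as suspect too.

2. Image the exact construct through whole embryos at high gain, at each stage from 13 to 16. Write down every labelled tissue.

3. Do a pilot sort with loose, medium and strict gates. Measure sorted-to-whole-embryo ratios by qPCR for trachealess, single-minded for midline, a marker of every other labelled tissue, and one of an unlabelled tissue, such as twist if mesoderm is dark.

4. Read those ratios together. An exclusive marker is enriched by roughly p/f, where p and f are the tracheal shares of RNA in the sort and the embryo. If f is 5–10%, a pure sort gives ten- to twentyfold. Expression elsewhere and array compression lower this, so trachealess is no direct measure of purity. Lingering twist suggests carryover, which stricter gates may reduce. Off-target markers matching the tracheal enrichment point to replacing the label.

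5. After profiling, group genes into log2 signal bins about 0.5 wide. Using available in situ annotations, count those that are tracheal, ubiquitous, expressed elsewhere or unexpressed in each bin. The last class may include staining false negatives.

6. If enrichment remains modest, report reporter-positive cells and confirm candidates by staining. Such material still serves for mutant-versus-control comparisons.

The evidence here is limited and does not separate reporter breadth from gating and measurement, so let your pilot decide. Keep using btl for imaging.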